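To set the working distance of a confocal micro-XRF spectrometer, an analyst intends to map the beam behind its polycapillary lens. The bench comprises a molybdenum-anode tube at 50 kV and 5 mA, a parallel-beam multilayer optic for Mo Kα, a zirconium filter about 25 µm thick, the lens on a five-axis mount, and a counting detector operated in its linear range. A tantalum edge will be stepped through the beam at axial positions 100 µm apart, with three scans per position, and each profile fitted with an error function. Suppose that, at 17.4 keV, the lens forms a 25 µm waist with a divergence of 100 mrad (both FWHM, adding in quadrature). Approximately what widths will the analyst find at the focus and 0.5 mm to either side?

Follow a photon through your bench. It leaves the anode among Mo Kα, Kβ and a broad continuum. That mixture could matter, because softer photons reflect at larger angles inside the capillaries and form a wider focus, so a counting detector could report a broader beam than the 17.4 keV one. They would need to supply a substantial share of the counts, though. Your photon first meets the multilayer, which selects Kα, and then zirconium, whose 18.0 keV edge lets most Kα through while suppressing Kβ. The foil also absorbs soft radiation strongly. Reflections inside the lens leave the photon's energy unchanged, so the beam reaching the edge is essentially the one you specified.

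Next it either clears the tantalum or enters it, where its attenuation length is roughly 7 µm. A foil a few tens of micrometres thick is therefore nearly opaque. Could an oblique path blur the edge? At 50 mrad from the axis, the photon moves sideways only about 2.5 µm while crossing a 50 µm foil. You would need about 11 µm of blur, in quadrature, to widen the waist by 10%, so a clean, aligned edge contributes little. Your axial spacing also puts one scan within 50 µm of the focus, where the width is at most 25.5 µm.

At 0.5 mm, divergence contributes 50 µm, which combines with the waist as √(25² + 50²). You should find about 25 µm FWHM at the focus and 56 µm on either side. If your fit returns Gaussian sigma, those are about 11 and 24 µm.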